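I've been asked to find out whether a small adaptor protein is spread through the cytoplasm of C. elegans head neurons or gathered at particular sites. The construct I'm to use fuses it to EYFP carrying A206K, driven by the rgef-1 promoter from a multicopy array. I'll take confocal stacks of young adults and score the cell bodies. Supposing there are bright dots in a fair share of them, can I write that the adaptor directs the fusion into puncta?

First I need to ask whether the fluorescent protein could make the dots unaided. In these neurons that happens with mNeonGreen. With nothing attached, it forms foci in some cell bodies, strongly from multicopy arrays and more weakly from a single copy. If that were my tag, I would image it alone and hold any puncta as possible artefacts until I saw them with monomeric EYFP or by staining the untagged protein.

But my tag is EYFP with A206K, which is monomeric EYFP. It stays diffuse on its own even when overexpressed, and that is known for this promoter, these neurons and this age. The array therefore gives me no reason to blame the tag. I already have the construct I would otherwise be switching to, so the ordinary workflow will do.

1. I'll read through the plasmid sequence as usual, confirming that the fusion is in frame and that A206K is there.
2. I'll pick young adults carrying the array and mount them all in the same way.
3. I'll collect stacks through the head at fixed settings, keeping the brightest dots below saturation.
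4. I'll decide what counts as a punctum before scoring, and apply that definition to many cell bodies across several animals.
5. I'll report the fraction of cell bodies with puncta and the number per cell, animal by animal, and state that expression came from an array.

The wording should match what I measure. These images will show where the overexpressed fusion goes. They won't identify the structures, and calling them condensates or a particular organelle would be a separate project.

I don't need a rebuild or a second tag for this question. I'll image the strain as planned and, if the dots are there, attribute them to the adaptor.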